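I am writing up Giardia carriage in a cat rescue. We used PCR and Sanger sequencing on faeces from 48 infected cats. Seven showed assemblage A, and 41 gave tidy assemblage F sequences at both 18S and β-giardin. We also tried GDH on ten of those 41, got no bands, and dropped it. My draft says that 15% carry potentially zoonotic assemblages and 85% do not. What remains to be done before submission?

The 85% is unsupported. At present you have seven positive cats and 41 undetermined ones. Each PCR can preferentially amplify one member of a mixed infection, and 18S and β-giardin often both miss B. A cat carrying F plus B can therefore look exactly like your 41. The blank GDH reactions exclude nothing.

First, return to GDH for all 48, with positive controls and a check for inhibition. Expect many failures, but the successes may uncover B. Triose-phosphate isomerase or assemblage-specific PCRs are sensible supplements.

Next, confirm that your panel finds minority A and B in prepared mixtures with F. The evidence on these biases rests on small numbers, so avoid borrowing a correction factor.

Then rescore each cat:

- Score "yes" for reliable A or B at any locus, even against two F results. Repeat unexpected findings, since contamination or recombination can also cause disagreement.
- Score "no" when assays able to reveal both in mixtures succeeded and detected neither.
- Score "undetermined" otherwise.

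Publish the "yes" count divided by 48 as a minimum, with the undetermined count beside it.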